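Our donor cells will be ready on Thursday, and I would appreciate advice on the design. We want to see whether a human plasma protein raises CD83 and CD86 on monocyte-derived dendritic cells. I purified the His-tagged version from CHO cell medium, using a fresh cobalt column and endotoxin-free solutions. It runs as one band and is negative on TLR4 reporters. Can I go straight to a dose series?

Yes, you can. Extra cleanup matters for protein from "endotoxin-free" E. coli, which can carry bacterial stimulants despite a negative TLR4 test. That material calls for polymyxin B resin and verification on CD14-rich monocytic reporters. Yours came from CHO cells and was handled cleanly, so that source of contamination is absent.

Run your dose series on Thursday with matched buffer and an LPS positive control. Measure CD83 and CD86 on live cells, compare each dose with the same donor's buffer wells, and look for a consistent dose response across donors.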